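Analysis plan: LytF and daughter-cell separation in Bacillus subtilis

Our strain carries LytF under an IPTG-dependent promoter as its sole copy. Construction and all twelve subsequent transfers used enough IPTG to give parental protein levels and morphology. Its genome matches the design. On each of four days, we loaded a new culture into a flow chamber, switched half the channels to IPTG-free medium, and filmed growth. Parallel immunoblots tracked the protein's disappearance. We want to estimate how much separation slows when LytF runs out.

A hasty report would discount these measurements because the strain had been transferred twelve times. Transfer history matters when bacteria have been growing without a separation enzyme, since their defects can fade over a handful of passages with no detectable genetic change. Here every transfer took place with LytF present at its normal level. The movies capture the first loss of the enzyme, so we will use the standard analysis on the existing data.

1. We will define the depleted window from the immunoblots and apply the same window to control channels.

2. For each division, we will measure the time from septum formation to separation. Pairs still attached when tracking ends will be treated as censored observations.

3. We will also record elongation rates and the full distribution of cells per chain.

4. We will calculate the difference between depleted and control channels within each day, then report its mean and confidence interval, treating days as replicates.

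The result, whether large or small, will be reported as the effect of acute LytF depletion in this medium.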